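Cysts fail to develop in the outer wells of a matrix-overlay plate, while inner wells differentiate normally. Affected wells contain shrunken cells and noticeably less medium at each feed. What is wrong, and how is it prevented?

The outer wells are losing water by evaporation. This concentrates the medium, and the rising osmolality shrinks the cells and prevents cyst formation. Low liquid levels can also let the overlay dry out.

To prevent it, make these changes, starting with the most effective:

1. Use only the inner wells for cultures. Fill the perimeter with sterile water or PBS, about 200 µl per well in a 96-well plate or 1 ml in a 24-well plate.
2. Keep the incubator water tray full, check the door seal, and place plates away from the door and fan.
3. Use generous medium volumes, around 150 to 200 µl for 96-well plates or 0.75 to 1 ml for 24-well plates, at the usual matrix and growth factor concentrations. Replace medium at feeds, since topping up leaves the excess salts behind.
4. If every well is needed, use a plate with a water moat or a vented humidified box. Avoid airtight wrapping, which blocks gas exchange.

To confirm the fix, incubate a plate containing only medium for one feeding interval, then compare corner and centre volumes. They should agree within about 5%. Persistent loss on one side points to airflow, while loss throughout suggests poor humidity and is a reason to try another incubator.

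Exclude the affected wells from the current experiment, since refeeding is unlikely to restore normal development.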